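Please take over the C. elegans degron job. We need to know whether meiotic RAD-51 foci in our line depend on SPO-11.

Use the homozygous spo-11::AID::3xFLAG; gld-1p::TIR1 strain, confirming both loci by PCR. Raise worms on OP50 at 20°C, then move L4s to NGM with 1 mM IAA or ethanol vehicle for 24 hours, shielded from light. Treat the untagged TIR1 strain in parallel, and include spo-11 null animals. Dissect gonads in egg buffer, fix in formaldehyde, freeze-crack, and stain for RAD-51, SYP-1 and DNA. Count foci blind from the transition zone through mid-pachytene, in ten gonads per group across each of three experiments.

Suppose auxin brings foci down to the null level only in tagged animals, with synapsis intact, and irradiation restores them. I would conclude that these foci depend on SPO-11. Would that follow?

An inference from a degron requires that the loss of signal be traceable to the tagged protein. The first alternative is that IAA, ethanol or TIR1 suppresses RAD-51 foci independently of SPO-11. The vehicle group and the treated, untagged TIR1 strain test this directly, and the proposed result confines the effect to tagged animals given auxin. The tag might also weaken SPO-11 or cause some degradation without auxin, but that would only lower the starting count, leaving the further fall interpretable.

Timing deserves attention because removing SPO-11 does not erase existing breaks. Nuclei move through the gonad at roughly one row per hour, so some mid-pachytene nuclei could have entered meiosis before depletion took hold. Persistent breaks in those nuclei, or incomplete degradation, would leave extra foci. Either could complicate a partial reduction, but neither explains a fall to the null level. For the same reason, directly measuring the loss of this scarce protein through its FLAG tag is not essential to the stated conclusion.

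Foci could also disappear because nuclei fail to enter meiosis properly or can no longer load RAD-51. Intact SYP-1 staining shows that the scored nuclei are meiotic and synapsed, as expected in C. elegans, where synapsis does not require breaks. Restoration by irradiation shows that they can still process breaks and assemble RAD-51, and that fixation and staining can reveal it. Replication-associated foci arise mainly in the distal mitotic region, outside the scoring window, and the null animals define any remaining background.

The result would not distinguish the catalytic activity of SPO-11 from another contribution to break formation, or exclude the loss of a bound partner along with it. The claim, however, is only one of dependence, and the null provides independent support for that.

The risk of a misleading conclusion appears low. With the stated results, it would follow with high confidence that the foci above null background in this region depend on SPO-11. Go ahead as planned.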